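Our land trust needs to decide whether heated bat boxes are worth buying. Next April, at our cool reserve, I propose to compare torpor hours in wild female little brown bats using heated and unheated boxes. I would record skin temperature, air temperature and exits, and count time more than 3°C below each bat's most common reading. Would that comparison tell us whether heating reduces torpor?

It could hide a real difference. Some wild female little brown bats at cool sites read cold for days, which lowers their cutoffs and makes cold hours count as normal. Your unheated group could be undercounted most.

Plot each bat with air temperature and exits. Mark her mode, pre-exit reading and 80th percentile, which also sinks in persistently cold bats. Subtract 3°C only from a value on her warm plateau, above about 32°C. Flag bats without one and check their tags. Before buying, compare boxes with and without those bats, and compare daily minimum skin temperatures too.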